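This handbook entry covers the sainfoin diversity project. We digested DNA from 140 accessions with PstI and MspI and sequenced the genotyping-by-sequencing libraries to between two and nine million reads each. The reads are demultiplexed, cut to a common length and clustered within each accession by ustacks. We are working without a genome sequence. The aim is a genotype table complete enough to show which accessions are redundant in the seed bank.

Most people would now build a catalogue with cstacks. That program can finish normally while losing most of the tags that accessions share, particularly in deep libraries. Merge with a second ustacks run instead.

1. Extract every consensus sequence from every accession. Give each a unique name containing the accession identifier, so its origin survives pooling.
2. Write them to one FASTQ with constant, high quality scores, so ustacks can treat them as reads.
3. Run ustacks on this file with `-m 1 -M 2 -N 4`. The depth of one is essential, because each record already represents a locus. Here `-M` means mismatches between accessions, so start at 1 for uniform inbreeders.
4. Retain clusters containing at least 70 distinct accessions. Count accessions, because one may contribute several records.
5. Compare retained tags all-against-all with blastn, keeping one per group at 98% identity or higher. Never skip this step. Separate allelic references divide a heterozygote's reads into two apparent homozygotes, and the SNP disappears.
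6. Align each accession's trimmed reads with Bowtie 2 and call SNPs with GATK. Require about eight reads per genotype to recognise heterozygotes. If read pairs were joined end to end, drop SNPs beside the junction, where indels cause artifacts.
7. Try neighbouring mismatch and identity values. Tighten them if excess heterozygosity or conflicting genotypes within tags suggest merged paralogs or homoeologs. Getting fewer SNPs at a looser presence threshold suggests leftover allelic duplicates.
8. Run cstacks with comparable settings, because support comes from a few plant datasets and older software. Nearly all its shared tags should reappear, though gains will be small where it already works well. In subsampled data, shared tags should rise with read number and then plateau.

If you switch to methylation-insensitive enzymes, also screen tags for repeats, because those libraries do not favour low-copy DNA.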